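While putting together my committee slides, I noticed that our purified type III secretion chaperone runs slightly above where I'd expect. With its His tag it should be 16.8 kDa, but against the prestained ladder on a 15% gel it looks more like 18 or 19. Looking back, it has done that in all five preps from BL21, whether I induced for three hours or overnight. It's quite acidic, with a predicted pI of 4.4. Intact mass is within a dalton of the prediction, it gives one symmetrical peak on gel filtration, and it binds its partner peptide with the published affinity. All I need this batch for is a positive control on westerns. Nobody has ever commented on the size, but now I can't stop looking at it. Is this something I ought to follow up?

No, your protein is fine to use. Small, acidic proteins often run a couple of kDa high because they bind SDS less well, and prestained ladders give only approximate sizes anyway. The same shift in all five preps is just what you'd expect.

The intact mass settles it, since an extension or modification of that size would be unmistakable. Your gel filtration and binding results also show that it's well behaved.

For westerns, start with about 10 ng per lane and freeze single-use aliquots. Expect the His-tagged control to run a little above the untagged native protein.

On the slide, you could write “Predicted 16.8 kDa, confirmed by intact mass; migrates at 18 to 19 kDa.” If anyone asks, mention the pI.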